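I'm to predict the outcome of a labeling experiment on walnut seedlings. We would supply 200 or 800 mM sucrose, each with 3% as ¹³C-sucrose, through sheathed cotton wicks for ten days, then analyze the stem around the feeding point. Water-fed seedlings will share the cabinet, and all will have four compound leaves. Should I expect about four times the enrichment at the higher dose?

Background isotope variation needn't trouble me, because the water-fed seedlings will measure it.

I'm less sure that a fibrous bridge conveys strong and weak solutions equally well. As moisture escapes, the strong one reaches saturation sooner and may shed its solute outside the plant.

That is the probable reason why sugar crystallizes on protected wicks in rose at 300 mM and over. I don't know the threshold for our walnut setup, but I suspect that 800 mM would give less than fourfold enrichment, and that we'd wrongly blame the stem's capacity.

I'll propose a pilot that keeps 800 mM and compares wicks, examined for crystals, with direct rachis feeding. For the latter I'll leave two basal leaflets, sink the freshly cut tip in solution at once, keep it covered, and cut back 0.5 cm at one week. If stem labeling confirms delivery, I'll move both doses to the rachis so that their wounds match.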